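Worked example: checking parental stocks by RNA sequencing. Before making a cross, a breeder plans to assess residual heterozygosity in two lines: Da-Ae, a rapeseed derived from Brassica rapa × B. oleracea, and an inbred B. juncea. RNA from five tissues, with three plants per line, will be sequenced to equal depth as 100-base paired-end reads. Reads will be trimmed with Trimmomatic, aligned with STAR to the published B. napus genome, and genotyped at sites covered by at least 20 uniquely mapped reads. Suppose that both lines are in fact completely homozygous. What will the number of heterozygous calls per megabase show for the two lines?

A homozygous line should give one allele per site, provided that every read aligned there comes from the same locus. The question is therefore where each transcript ends up.

Da-Ae carries A and C subgenomes, and the B. napus reference offers both. Most reads find their proper locus, while those fitting both copies equally well are discarded as multimappers. Reference gaps, collapsed duplicates and homoeologous exchanges will still mix some copies, producing a background of false heterozygous calls.

B. juncea carries A and B subgenomes, and the reference has no B. Its A reads align normally. Some B reads fail to align or tie between locations and are lost, but coding sequences differ by only several percent, which STAR readily tolerates. Many will therefore have a single best match in A or C and count as uniquely mapped. Where they land on an A gene, they join the true A reads, and each fixed difference between the two copies looks like a heterozygous site. Where they land on C, they mostly look like homozygous variants, unless several B paralogues pile up together.

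This effect is large. Even a modest share of genes mixing reads at a few percent divergence gives, roughly, thousands of false calls per covered megabase. The 20-read threshold does not remove them, because they are well supported, and they recur across plants and tissues.

Both lines will thus show heterozygous calls, but B. juncea will show many more, probably severalfold and concentrated on the A chromosomes, despite being equally homozygous. The breeder should not read this as an impure stock. B. juncea should be aligned to an AABB reference, with rates expressed per callable megabase. Suspect sites can be checked in selfed progeny, where true heterozygosity segregates and these artefacts do not.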